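Whenever preparing or detecting a molecule involves reactive conditions, new forms can arise and be mistaken for the original.

Consider a protein made in an extract of immature red blood cells. The extract's enzymes can attach phosphates to it unbidden. In a later destruction assay, that head start helps it reach a heavily phosphorylated, protected state, so too little seems degradable.

Or consider restoring copper and zinc to the enzyme SOD1. The treatment can also oxidise its sulfur-bearing cysteines. The protein may then refuse to clump, possibly because of that oxidation, while the metals get all the credit. In both cases, something acquired in handling is read as a natural property.

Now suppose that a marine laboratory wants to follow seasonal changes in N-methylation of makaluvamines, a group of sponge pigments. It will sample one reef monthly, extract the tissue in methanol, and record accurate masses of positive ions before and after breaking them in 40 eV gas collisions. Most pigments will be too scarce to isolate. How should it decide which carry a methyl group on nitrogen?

Breaking an ion is itself a reaction, with room for unintended chemistry. The collision chamber takes the place of the cell extract or metal treatment, and fragments are its altered products. As it happens, pigments of this family with no methyl group can shed methyl radicals and methane, apparently by rearranging their core. Counting those losses would exaggerate methylation.

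Neither loss proves the group was there, and unlike added phosphate, the change cannot be undone. Instead, require an extra CH₂, weighing 14.0157 daltons, in both the intact ion and its core fragments. Test that rule on methyl-free makaluvamine I and N-methyl makaluvamine A. Keep assignments tentative until a standard matches in both spectrum and retention time.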